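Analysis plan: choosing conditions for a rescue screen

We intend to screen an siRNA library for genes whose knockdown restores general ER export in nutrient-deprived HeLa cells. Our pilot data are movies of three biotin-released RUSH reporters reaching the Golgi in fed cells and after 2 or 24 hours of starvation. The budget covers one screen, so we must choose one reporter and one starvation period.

The natural first move is to pick the combination with the largest delay. However, each arrival time includes biotin uptake and unhooking. If starvation slows those steps, all three reporters will lag together, and our hits could be genes that restore release. We will therefore establish when there is an export defect to rescue.

1. In all three conditions, we will image a self-aggregating mutant FKBP cargo, released with 50 µM synthetic FKBP ligand in the cells' own medium.
2. For every released cargo, we will scale Golgi intensity from baseline to peak, fit 1 − exp(−kt), and calculate the half-time, ln(2)/k.
3. We will measure the initial brightening of new peripheral puncta of endogenously SNAP-tagged ERGIC-53, an export proxy that needs no trigger.
4. We will report starved-to-fed ratios with confidence intervals for each assay, across three independent experiments.

A starvation period qualifies only if both release systems and ERGIC-53 show slowing. Prolonged starvation may fail this test, because the other readouts can recover while RUSH stays delayed. We will choose the reporter only after a period qualifies.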